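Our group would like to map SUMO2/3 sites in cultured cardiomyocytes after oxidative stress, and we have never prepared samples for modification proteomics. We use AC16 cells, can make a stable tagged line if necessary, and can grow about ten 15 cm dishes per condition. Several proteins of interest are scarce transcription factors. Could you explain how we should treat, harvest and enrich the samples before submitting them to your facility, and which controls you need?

I would make a stable AC16 line expressing modest levels of His10-SUMO2 T90K. Lys-C digestion then leaves a diglycine remnant at SUMO sites, allowing two enrichment steps, which helps with scarce proteins.

1. Optimise stress by SUMO2/3 blot, trying 0.1 to 1 mM hydrogen peroxide for 15 to 60 minutes. Peroxide can either inhibit or increase conjugation.

2. Use ten dishes per condition at 80% confluence, repeated in at least three independent batches.

3. Wash and scrape in cold PBS with 20 mM chloroacetamide. Avoid iodoacetamide, whose adducts can mimic diglycine.

4. Lyse immediately in 6 M guanidine hydrochloride, 100 mM phosphate at pH 8, 10 mM imidazole and 20 mM chloroacetamide, then sonicate.

5. Bind to Ni-NTA overnight, wash in fresh 8 M urea and elute with 250 mM imidazole. Never heat urea samples.

6. Freeze the eluates for Lys-C digestion and diglycine antibody enrichment, agreeing the handover with us beforehand. Trypsin would make ubiquitin sites indistinguishable.

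Please include untreated tagged cells, stressed parental cells and 1% of each input for measuring protein abundance.

Send one pilot pair first, after blotting the eluates for your transcription factors. Any that escape detection may need individual immunoprecipitation. Endogenous SUMO2/3 peptide enrichment avoids tagging and suits primary cells, but generally needs more material.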